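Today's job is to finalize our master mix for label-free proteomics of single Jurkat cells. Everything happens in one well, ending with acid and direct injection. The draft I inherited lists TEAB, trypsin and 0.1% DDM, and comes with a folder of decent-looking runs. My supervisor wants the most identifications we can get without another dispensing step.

A quick sign-off would mistake these runs for our best while leaving out nearly every cysteine peptide. Nothing in the draft breaks disulfides or keeps thiols reduced. Fixing that could bring roughly 15–20% more precursors, with a smaller gain in proteins.

DTT can ride along in the existing dispense. Alkylation can stay out, since our closing acid step holds back reoxidation.

My revision is 1 mM fresh DTT in 100 mM TEAB, pH 8.5, with trypsin at 3 ng/µL and Lys-C at 1.5 ng/µL to leave fewer sites uncut. DDM drops to 0.01%, which should suffice and spares the LC. I'll digest in 1 µL at 50 °C for two hours, guarding against drying, then go straight to pH 2 and refrigerate. I must also delete fixed carbamidomethylation from the search.

Other groups have had mixed success, so approval waits for a plate comparing no DTT with 0.5, 1 and 2 mM. I'll use equal-sized cells, random run order and no identification transfer, and look for the cysteine count to plateau without totals or digestion suffering.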